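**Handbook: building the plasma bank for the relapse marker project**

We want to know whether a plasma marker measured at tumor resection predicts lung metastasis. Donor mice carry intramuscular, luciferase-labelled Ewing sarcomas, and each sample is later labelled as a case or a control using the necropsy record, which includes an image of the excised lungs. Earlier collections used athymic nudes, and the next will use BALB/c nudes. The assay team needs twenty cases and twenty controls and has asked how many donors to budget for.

1. **Assign case status by lung histology.** Changing nude strain can reduce metastasis size with no evident change in frequency. In BALB/c nudes, anticipate almost no luminescent lungs while provisionally assuming that 50–60% contain tumor. Imaging labels would leave hardly any cases and put affected mice among the controls, however many donors we bought.

2. **Check that assumption in about ten untreated mice.** It rests on a single cell line, and other laboratories' findings are mixed. Include athymic nudes if possible, to separate host effects from changes in cells or equipment.

3. **Collect plasma and resect at a matched volume of 0.8–1 cm³.** This keeps primary burden comparable. Note the days to surgery, because slow growth may signal small lung deposits. Extending follow-up is no guarantee of a signal.

4. **Image and then fix every lung.** Discarding a dark lung leaves its plasma without a trustworthy label.

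5. **Read evenly spaced hematoxylin and eosin sections.** Enter presence, focus count and lesion size separately, since a marker might track only one of them. Resolve doubtful foci with a human tumor marker.

6. **Cut additional levels before accepting a control.** Sections can miss small deposits too. If new foci emerge, sample the whole cohort more densely.

7. **Record the fraction of histology-positive lungs that were luminescent.** This is imaging sensitivity, and it shows whether images could serve as labels in this host. Keep older, imaging-labelled samples separate because their case definition differs.

8. **Budget from histological incidence, p.** To expect at least twenty of each class, take the larger of 20/p and 20/(1−p). At p = 0.6, that is fifty evaluable donors. Add a margin for losses, chance variation and the imprecision of a small pilot, and include sectioning costs for every animal.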